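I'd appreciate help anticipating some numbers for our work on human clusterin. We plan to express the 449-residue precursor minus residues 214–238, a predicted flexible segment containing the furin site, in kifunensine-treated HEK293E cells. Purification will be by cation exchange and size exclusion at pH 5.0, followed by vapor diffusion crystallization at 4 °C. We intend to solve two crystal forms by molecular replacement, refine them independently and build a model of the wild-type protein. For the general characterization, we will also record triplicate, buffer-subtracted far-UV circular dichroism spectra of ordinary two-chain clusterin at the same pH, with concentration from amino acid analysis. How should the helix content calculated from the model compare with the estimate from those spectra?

Removing the furin site makes your crystallized protein a single chain, whereas the spectra come from two-chain clusterin. That would matter if cleavage or the missing segment organized the fold. However, clusterin folds and forms its disulfides before furin cuts it, and deleting a flexible segment should leave the helical core intact. Those 25 residues are only about 6% of the 427-residue mature protein, so they can shift the helix fraction by just a few points.

The two estimates should agree within the usual uncertainty of circular dichroism, roughly 5–10 percentage points, with both showing a largely helical protein. Calculate the model's percentage over all 427 residues, counting disordered ones as nonhelical.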